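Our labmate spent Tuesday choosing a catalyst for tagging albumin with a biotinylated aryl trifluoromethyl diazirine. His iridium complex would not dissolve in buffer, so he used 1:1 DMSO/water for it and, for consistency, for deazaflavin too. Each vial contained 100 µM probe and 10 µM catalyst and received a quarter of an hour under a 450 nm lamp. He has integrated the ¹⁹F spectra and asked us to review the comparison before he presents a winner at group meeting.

Declaring a winner now could mistake deazaflavin's decomposition for weak diazirine activation. In the light, this catalyst oxidises DMSO to dimethyl sulfone and wears out sooner, while the same solvent helps the iridium by keeping it dissolved. Matching the solvent has tilted the comparison.

The essential repair is to repeat deazaflavin in buffer. To 980 µL of phosphate-buffered saline at pH 7.4, he should add 10 µL of 10 mM probe followed by 10 µL of 1 mM catalyst, each in DMSO. That preserves his concentrations and cuts DMSO to a tolerated 2%. The iridium can remain in the mixed solvent, though testing both catalysts both ways is better. It also lets him measure the penalty himself, since its size rests on little evidence and no cutoff is established. For a fair single-medium test, he needs a water-soluble iridium analogue in buffer.

Each sealed vial should be sparged with argon for 10 minutes to limit triplet quenching and singlet oxygen formation. He should then use 450 nm exposures of 1, 2, 5 and 15 minutes, because finished reactions conceal rate differences, and keep matching vials dark.

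Afterwards, he should add 100 µM 4-(trifluoromethyl)benzoic acid and acquire fluorine spectra. Dividing the diazirine integral near −64.2 ppm by the standard's near −61.4 ppm gives R, and the dark vial gives R₀. Percentage conversion equals 100 × (1 − R/R₀). The alcohol product should appear around −76.6 ppm.

Any early plateau calls for absorption spectra from before and after illumination to reveal catalyst loss, plus a proton spectrum to seek dimethyl sulfone around 3.1 ppm.

Finally, he should favour the buffer results and confirm them on albumin in aerated buffer. Water-soluble iridium can label more strongly even when both catalysts consume all the probe. Any later move into cells would also require toxicity and 10 mM glutathione tests.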